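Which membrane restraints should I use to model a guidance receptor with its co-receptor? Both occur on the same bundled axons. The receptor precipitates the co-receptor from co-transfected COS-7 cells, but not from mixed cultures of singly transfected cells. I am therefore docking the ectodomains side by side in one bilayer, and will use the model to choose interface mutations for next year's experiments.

Your blots don't yet justify a single bilayer. The receptor might need co-receptor beside it before engaging another copy across the gap, and singly transfected cells would miss that.

Before docking, culture cells expressing receptor plus Myc-tagged co-receptor with cells expressing only HA-tagged co-receptor. Precipitate the receptor and probe for HA, which only neighbours supply. Compare against no-receptor, empty-vector-neighbour and pooled-lysate controls.

HA above those backgrounds means your model should allow two membranes and possibly two co-receptor copies. Such dependence is sparsely documented, but test it before choosing mutations.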